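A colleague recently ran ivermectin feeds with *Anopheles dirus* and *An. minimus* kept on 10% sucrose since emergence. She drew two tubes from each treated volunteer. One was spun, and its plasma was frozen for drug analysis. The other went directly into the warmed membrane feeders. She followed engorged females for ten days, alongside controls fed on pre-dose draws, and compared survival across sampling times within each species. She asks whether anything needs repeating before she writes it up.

Nothing described here needs repeating. The concern with volunteer samples arises when mosquitoes drink plasma in place of whole blood. With drug concentration held equal, that substitution lowers mortality in *An. dirus* and raises it in *An. minimus*. Pre-dose controls give no warning, and one species cannot supply an adjustment for the other.

Her feeders, however, were filled straight from the unspun tube. The mosquitoes drank fresh whole blood, and the frozen plasma served only for chemistry. There are no red cells to restore and no meal bias to adjust for.

The adult diet is also acceptable. Multivitamins continued up to the pre-feed fast can make *An. dirus* look more tolerant, but hers received none. Restricting them to the first 48 hours after emergence avoids most of that effect and may improve control survival, though this uncertain benefit is no reason to redo a sucrose-only experiment.

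She should report each species' survival curves against its own controls as planned, with confidence intervals, and state the meal and diet used.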